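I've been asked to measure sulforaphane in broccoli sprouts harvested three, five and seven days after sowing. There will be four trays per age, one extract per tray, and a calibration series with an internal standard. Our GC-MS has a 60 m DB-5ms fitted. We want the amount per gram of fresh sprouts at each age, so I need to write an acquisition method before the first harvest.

A sulforaphane peak counts only the molecules that survive the column. Oven heat turns others into 3-butenyl isothiocyanate along the way, and that product arrives as a broad hump just ahead of the peak. On a column like ours, breakdown is extensive when elution comes near 230 °C and is still visible at 170 °C. Cooling the inlet and transfer line wouldn't rescue a normal ramp.

So the oven comes first. I'll start at 70 °C, rise at 10 °C/min and sit at 150 °C for 60 minutes, lengthening that if the peak isn't completely out before the bake. The inlet will be at 225 °C with a 20:1 split, where I can expect under 1% breakdown, against roughly a fifth without splitting. The transfer line can stay at 280 °C.

The evidence comes from standards on a single instrument, and column condition may play a part, so I can't put a number on what a ramp would cost these extracts. I'll budget well over an hour per injection and run every calibrant and tray with the hold.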